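When does an encouraging measurement prove less than it seems to?

Protein engineers often check that a design stays folded when heated. Yet a very stable design may barely grip its intended partner, possibly because its helices sit in the wrong positions. Only a binding test shows whether it works.

Microbiologists replacing a mouse's gut community may be cheered when bacterial abundance returns after antibiotics. That happens even without donor material, so they must check which bacteria are there. Both readings can look the same in success and in failure.

**Exercise**

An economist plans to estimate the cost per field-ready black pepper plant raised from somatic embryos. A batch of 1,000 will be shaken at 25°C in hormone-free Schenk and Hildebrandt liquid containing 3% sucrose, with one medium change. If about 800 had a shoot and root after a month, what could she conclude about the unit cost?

**Solution**

Her count describes an unfinished product, and such counts run high because they include whatever will fail the remaining steps. Having a root is comparable to being folded, or to having a populated gut. Establishing in soil is the separate test. Dividing costs by 800 gives the price of a flask plantlet and understates that of a usable plant.

The size of the error is a fact about pepper, whose conversion sugar largely governs root strength for reasons not yet established. After sucrose, taproots are weak, and even an added charcoal passage leaves only about 400 survivors, doubling her figure. After glucose, taproots are thick, and nearly every plantlet survives direct potting indoors.

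She should cost both routes, substituting 30 g/L glucose for all sucrose at conversion only. She needs at least three flasks of each, followed through hardening in the intended nursery, where survival may be lower, and should divide each route's cost by its established plants.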